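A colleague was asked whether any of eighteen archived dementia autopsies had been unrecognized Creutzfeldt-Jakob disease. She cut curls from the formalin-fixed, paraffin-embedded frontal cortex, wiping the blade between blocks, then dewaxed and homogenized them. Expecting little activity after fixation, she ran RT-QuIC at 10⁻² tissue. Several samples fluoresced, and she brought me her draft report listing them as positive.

Those calls are premature. Concentrated dewaxed brain usually amplifies, but in some laboratories negatives also react at 10⁻² and 10⁻³. Her wiped blade could also have transferred prions. Repeating the plate is insufficient, because random reactions may fade while carry-over returns. She should trim each suspect block's face with a new blade and recut with a second new blade. Then she should titrate known positives against dozens of identically processed negatives and report at the single dilution that separates them best, trying 10⁻⁴ tissue (1:1,000 of a 10% homogenate) first.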